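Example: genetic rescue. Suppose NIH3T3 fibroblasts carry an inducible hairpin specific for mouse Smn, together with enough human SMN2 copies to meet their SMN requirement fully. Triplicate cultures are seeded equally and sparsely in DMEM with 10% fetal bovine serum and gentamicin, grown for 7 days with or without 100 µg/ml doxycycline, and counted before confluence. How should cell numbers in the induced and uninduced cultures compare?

The induced cultures should contain substantially fewer cells, even though SMN2 fully covers their need for SMN. The cause is the doxycycline concentration.

The genetic logic is sound. The hairpin removes mouse Smn, the human transcripts escape it, and the cells keep enough SMN protein to grow. If doxycycline did nothing except switch on the hairpin, the two counts would be about equal.

However, inducible systems usually need only about 0.1 to 2 µg/ml, so 100 µg/ml is at least fifty times the usual dose. Doxycycline inhibits mitochondrial ribosomes as well as bacterial ones, and at this concentration it will strongly suppress synthesis of the mitochondrially encoded respiratory chain subunits. Glycolysis gives fibroblasts some protection, but a week at this dose should still slow proliferation markedly and may kill cells. Only the induced cultures receive the drug, and extra SMN cannot protect them from it.

The design also magnifies any slowing, because the cells grow for seven days and the controls never reach a plateau that would let the others catch up. As a rough illustration, lengthening the doubling time from 24 to 36 hours would leave the treated cultures with about a fifth as many cells. The actual deficit cannot be predicted precisely, but it could easily be mistaken for a failure of SMN2 to rescue.

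To test rescue properly, titrate doxycycline to the lowest dose that depletes mouse Smn, probably around 1 µg/ml or less, and confirm the knockdown with a mouse-specific assay. Treat cells carrying a non-targeting hairpin with the same dose to measure the effect of the drug, and include the Smn hairpin line without SMN2 to show that there is a defect to rescue. Under those conditions, the SMN2 cultures should reach about the same number with and without induction.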